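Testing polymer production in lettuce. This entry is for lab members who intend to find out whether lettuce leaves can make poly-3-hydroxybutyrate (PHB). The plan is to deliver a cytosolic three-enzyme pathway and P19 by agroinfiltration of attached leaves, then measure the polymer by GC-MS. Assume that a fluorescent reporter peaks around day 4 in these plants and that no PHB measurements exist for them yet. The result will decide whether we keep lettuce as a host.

The natural first attempt is one harvest at the reporter peak. In agroinfiltrated Nicotiana benthamiana, however, a working cytosolic pathway can show no PHB on days 3–5, while a repeat infiltration on day 5 and harvest on day 13 gives quantifiable polymer. The early blank rests on thin evidence. In lettuce it is a risk to check, and the longer schedule is the first thing to try.

1. Mix the pathway and P19 strains equally at the same OD600, starting with 0.5. Infiltrate enough leaves for three groups, each with identically handled pathway-free controls to establish background.
2. Harvest one group on day 5. If PHB is already quantifiable, you have your answer.
3. That same day, infiltrate the second group again with an identical mixture, and leave the third alone. Waiting and re-dosing may each matter, and these groups separate them.
4. Harvest both on day 13, or sooner if leaves are dying. Inspect them regularly, because their tolerance is unknown.
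5. Extract 20–250 mg of tissue once in 4 mL methanol and twice in 4 mL ethanol, each for one hour at 55 °C, to remove soluble material.
6. Heat the residue for four hours at 100 °C with 500 μL chloroform, 1.7 mL ethanol, 0.2 mL HCl and 2 μL methyl 3-hydroxyvalerate as internal standard. This converts the polymer into measurable esters.
7. Add 4 mL of 0.9 M NaCl and silylate 25 μL of the lower phase. Monitor m/z 189 for PHB and 203 for the standard, calibrating with pure PHB.
8. If everything is blank, run PHB-spiked lettuce to distinguish an assay fault from a production fault. A blank late immunoblot cannot settle this, since enzymes can be undetectable under conditions that yield PHB.

Drop the second infiltration only if both late groups yield similarly, and do not abandon lettuce on an early blank.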